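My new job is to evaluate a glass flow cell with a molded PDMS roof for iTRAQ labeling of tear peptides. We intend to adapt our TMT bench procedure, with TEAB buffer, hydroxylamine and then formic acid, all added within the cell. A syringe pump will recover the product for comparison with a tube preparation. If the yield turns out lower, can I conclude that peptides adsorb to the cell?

That comparison treats the new container purely as a surface for things to stick to. But it is also a new setting for the reactions, and identical reagents needn't behave identically against a different material in a closed space. A tube control can't reveal that.

Here the roof is PDMS. In TMT chips made of it, hydroxylamine followed by formic acid can give bubbles and darkened channels, possibly as the quencher decomposes. My tag and geometry differ, so I can only suspect the same. Still, bubbles could strand liquid and lower the yield, and I would waste weeks on coatings after wrongly blaming adsorption.

I'll photograph blank runs with each of two quenchers, hydroxylamine and Tris, looking for changes after acidification. Tris avoids the trouble in chips despite TEAB and acid, so that cell should stay clear. If it does, I'll measure yield using Tris in both cell and tube, at 50 mM final and pH 8, shaking for an hour before adding formic acid to 5%.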